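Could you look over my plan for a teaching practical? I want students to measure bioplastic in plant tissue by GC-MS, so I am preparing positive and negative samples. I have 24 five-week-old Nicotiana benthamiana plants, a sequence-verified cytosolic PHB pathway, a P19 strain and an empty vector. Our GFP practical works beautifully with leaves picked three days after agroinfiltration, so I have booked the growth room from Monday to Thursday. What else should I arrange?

Extend that booking to two weeks. GFP appears quickly, but cytosolic PHB builds up slowly, and Thursday's positive samples could be indistinguishable from your negatives.

On the first Monday, day 0, mix equal volumes of the pathway and P19 strains, each at OD600 0.5. Infiltrate mature leaves on about ten plants and outline the areas. Treat another ten with empty vector and P19.

On Saturday, day 5, infiltrate all the outlined areas again with matching mixtures from fresh cultures.

On day 13, the Sunday of the following weekend, record leaf condition and freeze weighed portions of about 100 mg. Concern about PHB harming the leaves is no reason to pick them before there is polymer to measure.

Before class, run several portions against pure PHB standards. Confirm that the positives exceed both the empty-vector signal and your quantification limit.

The shortest adequate schedule is unknown, as is the separate benefit of the repeat infiltration. If you want a quicker practical next year, use your spare plants to pilot intermediate harvests.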